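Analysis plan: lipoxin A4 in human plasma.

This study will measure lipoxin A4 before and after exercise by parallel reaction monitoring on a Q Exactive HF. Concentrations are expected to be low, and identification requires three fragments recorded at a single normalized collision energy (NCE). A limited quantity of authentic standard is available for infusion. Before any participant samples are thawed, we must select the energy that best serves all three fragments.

The selection will rest on fitted breakdown curves, so we will first establish where the spectrum responds to NCE. For lipid mediators on this instrument, it often does not respond below about 18. Sampling there wastes standard, and fitting through the flat region can displace the predicted optimum.

1. We will compare replicate scans at NCE 10, 18 and 20, because the boundary is not established for every analyte. Agreement within scatter between 10 and 18 will rule out intermediate settings. Disagreement will prompt additional low settings, while agreement across all three will move the search upward.

2. With a boundary near 18, acquisition will continue at 22, 24, 27, 32 and 40. Otherwise, the closely spaced settings will move with the boundary. We will extend the range if the required fragments are still rising.

3. Ion signals will be extracted within 5 ppm and converted to fractions of each scan's summed intensity.

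4. After excluding points below the boundary, we will fit each fragment to

   I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)),

   where E denotes NCE, s scale, δ shift, μ position and σ width. At least five distinct energies are required, with the plateau contributing at most one. Bounded Levenberg-Marquardt fits, with σ and E+δ positive, will start from a parameter grid. The lowest Akaike information criterion will decide among them.

5. Residuals will be plotted against energy. Trends at either extreme, or deviations beyond 0.1, will trigger review.

6. The assay energy will maximize I₁(E) × I₂(E) × I₃(E) over the measured range above the boundary. No predictions will be issued below it, and any fragment already exceeding the precursor on the plateau will have its crossover recorded as unresolved.

The boundary will be measured again if the assay moves to another instrument.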